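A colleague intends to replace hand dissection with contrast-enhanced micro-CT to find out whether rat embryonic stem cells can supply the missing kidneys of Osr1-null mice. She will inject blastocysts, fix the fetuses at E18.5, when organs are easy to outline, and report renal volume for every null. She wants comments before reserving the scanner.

Most people would start by scanning large, late fetuses, but the successful embryos may be gone by then. Kidneys appear only when rat cells make up more than about 30–40% of the tail, and heavily chimeric embryos do not live past E14.5. Flawless scans of weakly chimeric survivors could therefore give a false negative. She should take fresh tail for flow cytometry before fixation, plot kidney count against rat percentage by genotype, and withhold a negative verdict until she has nulls above that range. Reserve the scanner for E13.5 specimens.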